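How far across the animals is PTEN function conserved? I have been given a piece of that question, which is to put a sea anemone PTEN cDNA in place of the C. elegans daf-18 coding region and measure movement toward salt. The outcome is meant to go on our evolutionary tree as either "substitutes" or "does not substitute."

My construct could put a false negative on that tree. Human PTEN, intact and transcribed, can fail between the daf-18 promoter and 3′ UTR, although one copy substitutes at least partly in another arrangement. That is established for the human gene, but it makes the working arrangement my best starting point. I will combine the native promoter, GFP::T2A, anemone cDNA, unc-54 3′ UTR and an unexcised selection cassette, because it isn't known which piece counts. I will assay it beside wild type, a matched null and identically built human PTEN, and follow any failure with array overexpression before marking the tree.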